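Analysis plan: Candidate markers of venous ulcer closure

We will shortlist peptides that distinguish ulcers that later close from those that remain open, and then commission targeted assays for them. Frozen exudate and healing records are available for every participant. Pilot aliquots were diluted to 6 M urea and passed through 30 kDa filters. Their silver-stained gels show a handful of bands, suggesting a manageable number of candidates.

Candidate selection will wait for re-extraction, because urea alone under-recovers peptides and mass spectrometry cannot restore what the filtrate lacks. We will incubate aliquots of one exudate for 30 minutes at room temperature in 6 M urea alone, with 0.05% RapiGest, or with 0.1% trifluoroacetic acid, and then filter them. Richer bands with an additive will indicate that extraction limited the pilot. The buffer yielding the most unique peptides by LC-MS/MS will be used for all participants. Meanwhile, pilot bands will be described only as material recovered by urea.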